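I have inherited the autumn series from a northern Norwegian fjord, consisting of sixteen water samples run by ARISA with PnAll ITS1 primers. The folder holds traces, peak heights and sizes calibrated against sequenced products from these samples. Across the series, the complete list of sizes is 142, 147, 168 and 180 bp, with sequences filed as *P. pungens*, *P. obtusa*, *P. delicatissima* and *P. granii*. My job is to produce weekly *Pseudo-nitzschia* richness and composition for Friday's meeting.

There is no 190 bp peak anywhere in this series, and all four sizes that do occur have a *Pseudo-nitzschia* sequence behind them. That settles the question I would have about PnAll data from this far north.

These primers also amplify *Fragilariopsis oceanica*, which appears at 190 bp and passes an ordinary size filter. Where it occurs, counting all peaks adds a species and dilutes the real ones by its share of the signal. Unidentified sizes would make me hesitate too, because they could come from other cold-water genera. I have neither here. Total signal and *Pseudo-nitzschia* signal are the same number, so I can use every peak in the usual way.

My steps are straightforward.

1. I will keep the existing sizes at 1 bp resolution. They are already calibrated, so they need no further offset.
2. I will label 142 as *P. pungens*, 147 as *P. obtusa*, 168 as *P. delicatissima* and 180 as *P. granii*.
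3. I will count the peaks in each sample to obtain richness. Each size represents a different species, so there are no genotypes to merge.
4. I will divide each peak's height by the sum of all peak heights in its sample. Should a successful run have no peaks, I will enter zero richness and leave its proportions undefined.
5. I will plot richness and stacked proportions by date, using the same detection threshold throughout and stating it in the caption.

The caption should also say that the bars show shares of amplified ITS1 copies, which may differ from shares of cells. One sentence in the methods can record that every observed size was confirmed by sequencing. Nothing needs excluding or rerunning, and I can make Friday's figures from the table as it stands.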